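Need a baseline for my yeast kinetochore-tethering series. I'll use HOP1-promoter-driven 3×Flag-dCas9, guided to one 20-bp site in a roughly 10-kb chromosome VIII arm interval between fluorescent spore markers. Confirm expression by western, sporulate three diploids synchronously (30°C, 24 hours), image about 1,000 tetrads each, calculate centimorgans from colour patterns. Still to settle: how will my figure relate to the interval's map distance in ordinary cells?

The detail that matters is that this construct has no kinetochore protein attached, yet still parks a roughly 160 kDa protein inside the interval during meiotic prophase, when the HOP1 promoter is active and breaks form. Could occupancy alone shift crossing over?

dCas9 covers roughly 30 bp, about 0.3% of the interval, and might reposition a neighbouring nucleosome or two. It doesn't cut, and Flag recruits neither cohesin nor chromatin modifiers, so there is no evident way for an effect to spread over kilobases. Crossovers here arise from Spo11 breaks, mostly in promoters, of which 10 kb typically holds several. A substantial drop would need the guide to sit in a dominant hotspot and block much of it, and even one hotspot is usually much wider than the footprint. Resection and repair already work through protein-covered DNA. Any effect of a single bound molecule should be slight.

For scale, the yeast average of roughly 0.35 cM/kb gives 3–4 cM, or perhaps double in an active region. At 5 cM, 1,000 tetrads contain about 100 tetratypes, giving a standard error near 0.5 cM per diploid, or 0.3 cM pooled. A slight local disturbance would be lost within that.

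Expect the figure to match the interval's ordinary map distance within sampling error. Calculate it as 100 × (T/2 + 3 × NPD)/total tetrads, and use it as the baseline for the kinetochore fusions.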